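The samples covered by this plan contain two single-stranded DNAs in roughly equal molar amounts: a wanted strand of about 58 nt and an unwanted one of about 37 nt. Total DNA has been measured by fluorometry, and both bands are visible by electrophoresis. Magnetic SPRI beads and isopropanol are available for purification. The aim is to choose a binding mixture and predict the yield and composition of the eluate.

Recovery will be predicted separately for each length, because a shared figure would greatly overstate binding of the shorter strand. With PEG at 7.5%, half of the longer strand binds at around 39% isopropanol, whereas the shorter requires around 48%. We will work between these values, at 41%. The eluate should contain about four-fifths of the long strand and a tenth of the short, a molar ratio near seven to one.

For sample volume X, the final volume will be V = X/(0.625 − 0.41). We will add 0.375V of beads in 20% PEG and 2.5 M NaCl, plus 0.41V of pure isopropanol, then collect, wash and elute. Input of the wanted strand will be its required amount divided by 0.8.

These predictions are approximate, since bead formulations differ and strands can bind differently in mixtures. We will therefore measure recovery of each strand alone at 38%, 41% and 44%, then examine the purified mixture on a gel. We will lower the concentration if purity is inadequate and raise it if yield is.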